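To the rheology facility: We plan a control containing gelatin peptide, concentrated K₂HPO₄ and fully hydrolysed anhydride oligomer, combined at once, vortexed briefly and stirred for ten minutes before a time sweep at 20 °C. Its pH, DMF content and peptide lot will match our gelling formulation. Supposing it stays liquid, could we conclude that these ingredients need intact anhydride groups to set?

Most people would ask whether the acid groups left by hydrolysis had simply shifted the pH, but you are matching that.

I also considered your adding a concentrated salt together with everything else. Mixtures made that way can be briefly patchy, and a fast setting reaction can preserve the patches. Concentrated phosphate does precipitate this peptide, probably by local salting out. With active oligomer, the result is a weak, uneven gel unless peptide and phosphate are first mixed until clear.

That requires cross-linking to begin while the precipitate is present, however, and your oligomer has no anhydrides left to react with amines. Any precipitate is free to redissolve during stirring. A liquid control would therefore support your conclusion over the period measured. Combine the three stocks as planned and bring us the sample.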